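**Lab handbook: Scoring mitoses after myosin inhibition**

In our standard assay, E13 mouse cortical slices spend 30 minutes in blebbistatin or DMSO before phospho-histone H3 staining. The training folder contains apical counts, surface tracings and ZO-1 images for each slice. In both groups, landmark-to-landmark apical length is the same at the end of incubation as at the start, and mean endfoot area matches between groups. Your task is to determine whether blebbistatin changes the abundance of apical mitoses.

1. **Review the geometry.** Density misleads when treatment changes the surface itself. Brief nocodazole exposure, for instance, can thin the wall and lengthen the apical edge about 1.2–1.3-fold, lowering density by roughly a fifth. Such densities must be multiplied by the measured expansion. Here, length and endfoot area are unchanged, so ordinary density is the right measure.

2. **Calculate 100 × count / traced apical length in μm.** Follow the curve, because a straight line underestimates length in a curled slice.

3. **Average sections within each slice.** Sections from one slice are not independent replicates.

4. **Compare the groups directly.** Give the difference and its confidence interval, accounting for slices that share an embryo. Mention the stable geometry so readers know the lengths are comparable.

5. **Describe the result as mitotic abundance.** Fixed counts depend on both nuclear arrival and mitotic exit, so claims about movement need live tracking.

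6. **Repeat the tracings when conditions change.** Labs differ in the shape changes they observe, and another dose, duration or mounting method could behave differently.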